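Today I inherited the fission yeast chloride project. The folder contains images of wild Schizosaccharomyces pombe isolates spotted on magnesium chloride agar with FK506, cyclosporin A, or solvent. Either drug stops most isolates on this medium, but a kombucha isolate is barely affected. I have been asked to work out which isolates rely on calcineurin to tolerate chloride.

What do I know about inhibition inside the kombucha isolate? I know very little. Its relatives only tell me that the compounds are active. Having separate partners, FKBP12 and cyclophilin A, does not prevent both drugs from falling short in the same cells. I should predict a larger defect when the enzyme is gone.

I need two independent deletions of the catalytic subunit gene, ppb1, per background, preferably with native locus rescue. I will spot fivefold dilutions with and without added chloride. Against the untreated parent, n lost spots gives about a 5^n-fold reduction, after allowing for sickness on plain medium. An untreated mutant doing worse than its drugged parent would point to partial inhibition. I will also drug the mutants to look for other targets.

Suppose the kombucha mutants still grow a little. That could understate dependence again, because an agar advantage need not survive in liquid. I will run triplicate shaken growth curves before ranking anything.

I am borrowing from slim evidence in another species, so these comparisons must test my prediction.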